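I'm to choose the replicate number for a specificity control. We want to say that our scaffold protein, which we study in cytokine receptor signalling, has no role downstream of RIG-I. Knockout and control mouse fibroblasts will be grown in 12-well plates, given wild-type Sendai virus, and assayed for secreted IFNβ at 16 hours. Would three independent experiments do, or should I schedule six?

Either number assumes that a contribution would show up, yet our only stimulus also obstructs the pathway under test. If a probe conceals a difference, repeating it just tightens the error bars around zero.

This virus can conceal one. TRAF6 contributes to RIG-I signalling, but its loss leaves Sendai-induced interferon normal, perhaps because of the viral C and V antagonists. That is only one adaptor, but it means six repeats could make us confident in a false claim of specificity.

Since equal interferon with wild-type Sendai can't exclude a role, I'll start with three broader experiments. Each will add an established C- or V-deficient strain at matched dose and time, Newcastle disease virus, and transfected in vitro-transcribed double-stranded RNA. Besides secreted interferon, I'll measure IL-6 and IκBα transcripts for NF-κB, early and late non-α4 IFNα transcripts for IRF7, and IRF3 dimers. I'll set the final replicate number from the scatter in that panel.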